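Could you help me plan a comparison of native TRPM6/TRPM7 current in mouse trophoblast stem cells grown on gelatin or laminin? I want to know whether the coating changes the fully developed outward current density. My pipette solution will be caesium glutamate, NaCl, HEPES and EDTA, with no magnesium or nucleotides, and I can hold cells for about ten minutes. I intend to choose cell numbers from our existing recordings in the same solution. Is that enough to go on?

Yes, use your existing recordings and run the standard comparison. Native current needs a smaller expected amplitude when the pipette contains millimolar MgATP, since TRPM6 only partly protects it in these cells. Your solution contains neither Mg2+ nor nucleotide. Once the cell is dialysed, there is no MgATP inhibition to allow for.

1. Take the mean and variance of plateau current density from your existing data. Choose the smallest difference between coatings that would matter, and calculate cell numbers as usual, allowing for variation between cultures.

2. Plate both coatings from the same cell suspension, and keep density and time in culture matched. Repeat this with independent cultures, and have someone code the dishes if you can.

3. Use one batch of pipette solution and the same bath for both groups. Alternate coatings through each day so that drift in the rig or the cells affects them equally.

4. After break-in, record capacitance and series resistance, and apply your usual voltage ramps at regular intervals. Let the current develop as the cell's own Mg2+ and MgATP wash out.

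5. Read outward current at +80 mV at a fixed time on the plateau. Around 400 seconds is a reasonable choice, and your existing time courses will show whether you need longer. Your ten-minute recordings leave room for that.

6. Apply the same seal and access criteria to both groups, decided in advance. Good access matters because the measurement depends on thorough dialysis.

7. Subtract leak in your usual way, divide by capacitance, and compare coatings with culture included as a blocking factor. Report the difference and its confidence interval.

The resulting densities answer your question directly, with no scaling factor or nucleotide titration. Keep the solution you have and book the recordings.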